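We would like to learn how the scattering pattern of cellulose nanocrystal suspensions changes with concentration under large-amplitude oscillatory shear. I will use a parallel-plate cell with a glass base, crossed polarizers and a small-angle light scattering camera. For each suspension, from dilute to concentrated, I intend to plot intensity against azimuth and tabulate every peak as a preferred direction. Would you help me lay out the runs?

Start with no suspension at all. Turn the base through 360° while imaging with your intended beam position, polarizers, exposure and gain. The setup itself can give peaks near 90° and 270° to the flow, which your table would list as alignment. They can switch on and off with plate position, so a single exposure cannot clear the cell.

Should you find them, clean the optics, which may be enough if the source is surface contamination, or look for a clear position. Follow that with another empty turn and a repeat of one suspension to see whether its pattern differs.

One way to deal with what remains is to cut out the sectors streaked in the blanks before calculating your curves. Keep those sectors and the scattering-vector band identical across concentrations. Give the excluded angles, because real scattering there goes too.

Concentrated suspensions give a four-lobed pattern that survives this masking. In more dilute ones, lobes you cannot separate from streaks and background could be obscured, faint or missing. Tabulate lobe angles only where all four peaks are reproducibly identifiable, and enter the others as unresolved.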